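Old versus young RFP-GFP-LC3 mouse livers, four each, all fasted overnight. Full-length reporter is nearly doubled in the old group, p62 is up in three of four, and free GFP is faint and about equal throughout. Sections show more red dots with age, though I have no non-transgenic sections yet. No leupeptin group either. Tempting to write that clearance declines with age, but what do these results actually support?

Your results support accumulation of the LC3 reporter, and probably p62, in old fasted liver. That fits reduced clearance, but doesn't yet demonstrate it. I'd write: "Old livers contained nearly twice as much full-length reporter, with elevated p62 in three of four animals, consistent with altered autophagic turnover or increased synthesis."

The free GFP doesn't settle it, because lysosomes both produce and destroy that fragment, so faint, equal bands can hide quite different rates. Leave the red dots out for now. Old liver accumulates lipofuscin, which fluoresces in lysosomes, and even real red-only puncta could mean either more delivery or slower disposal.

I'd close the gaps in this order:

1. Check for autofluorescence. Image your existing sections in an unused channel such as far-red, where lipofuscin should show and RFP should not. Confirm with age-matched non-transgenic liver at identical settings, or use anti-RFP staining with a chromogenic readout if none is available.

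2. Check synthesis. Run qPCR for the transgene and Sqstm1 on the same livers. A matching rise in mRNA could explain the extra protein, whereas unchanged transcripts would strengthen the clearance argument.

3. Get more from your frozen tissue. Blot for endogenous LC3-I and LC3-II and for soluble and insoluble p62, normalizing to total protein. Also look near 55 kDa on your GFP blot, since RFP-GFP can be released in one piece.

4. Measure flux. Give both ages saline or leupeptin, typically 40 mg/kg intraperitoneally four hours before collection, keeping the fast and time of day identical. Aim for about six sex-matched mice per group, as old animals vary more. Compare the leupeptin-induced increase in LC3-II using the age-by-treatment interaction in a two-way ANOVA.

A smaller increase in old mice would justify saying that fasting autophagic flux declines with age. If you can't get more old animals, compare fresh liver explants with and without lysosomal inhibitors from any that remain, or keep the claim to accumulation.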